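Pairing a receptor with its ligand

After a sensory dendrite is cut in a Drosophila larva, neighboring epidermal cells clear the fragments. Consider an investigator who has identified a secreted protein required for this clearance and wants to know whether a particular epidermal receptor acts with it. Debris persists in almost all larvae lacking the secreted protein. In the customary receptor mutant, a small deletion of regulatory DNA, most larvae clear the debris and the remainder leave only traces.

Test a verified protein null of the receptor before pursuing any other gene. Regulatory deletions can sharply reduce transcription yet leave enough protein to do most of the job. The resulting mild phenotype looks just like redundancy, and a double mutant cannot resolve the matter, because defects in the same pathway or a parallel one can both worsen a partial allele.

To establish null status, blot larval body walls from the mutant and wild type. A confirmed null, where available, reveals which bands are nonspecific. Check that the antibody recognizes every expected product. If the allele remains doubtful, delete the coding region or disrupt an essential exon shared by all isoforms, and blot again. This work can be skipped for an allele already verified in larval epidermis.

Next, injure the null, the customary mutant, the partner's null and wild type in parallel. Record how many larvae retain debris and how much remains. Repeat with a different dendrite label, and restore the receptor to test for rescue.

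If the two nulls match, they support a common pathway, although binding requires its own assay. If the receptor null is still milder, combine it with mutations in other candidates.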